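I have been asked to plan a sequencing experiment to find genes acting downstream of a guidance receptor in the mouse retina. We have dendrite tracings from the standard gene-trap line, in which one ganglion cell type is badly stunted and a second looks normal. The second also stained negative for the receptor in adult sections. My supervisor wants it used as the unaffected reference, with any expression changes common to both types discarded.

Everything rests on that reference being independent of the receptor, and I don't know that yet. A trap usually leaves the coding exons in place, so splicing around it could supply enough receptor for one type while the other fails. If both use the pathway, our filter could discard the very targets we want.

I'll get a germline deletion first. I can cross males with an early essential exon floxed to Sox2-Cre females, backcross away the Cre, intercross, and confirm protein loss on a western with a validated antibody. Then I'll trace both types in nulls, trap mutants and wild types of the same age and background, keeping heterozygotes separate. Leakage is only my guess, so I'll also assay the trap for normal transcript and full-length protein.

Those adult sections could have missed early or dendritic protein. I want whole cells imaged through development with a tagged allele.

If the second type stays normal in the null and lacks expression, it can be our reference. Otherwise I'll compare each type with its own wild-type counterpart and keep the shared changes.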